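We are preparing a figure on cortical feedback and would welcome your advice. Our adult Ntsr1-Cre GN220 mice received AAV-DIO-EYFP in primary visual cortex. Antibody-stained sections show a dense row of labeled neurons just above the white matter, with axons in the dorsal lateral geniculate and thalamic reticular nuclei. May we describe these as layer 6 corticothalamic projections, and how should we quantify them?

Yes, that description is appropriate. Doubts about this driver arise when it is used in medial prefrontal cortex. Findings there are inconsistent between laboratories, ranging from layer 5a cells innervating accumbens to mostly layer 6 cells innervating thalamus, so anyone injecting there should check layers and both targets. You injected primary visual cortex, where GN220 is well characterized, and both the cell position and the targets match its established pattern.

Proceed with standard quantification. Document that each injection stayed within the visual area, then outline the geniculate and the visual sector of the reticular nucleus from anatomical landmarks. Feedback is retinotopic, so use the same rule in every mouse to locate the labeled zone in each nucleus. Sample confocal stacks systematically within those zones using fixed settings.

Trace the fibers and divide their summed length by the volume imaged. Express reticular density relative to geniculate density for each animal, which reduces the influence of injection size. Show those individual ratios beside a representative injection site, and keep your proposed wording in the legend.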